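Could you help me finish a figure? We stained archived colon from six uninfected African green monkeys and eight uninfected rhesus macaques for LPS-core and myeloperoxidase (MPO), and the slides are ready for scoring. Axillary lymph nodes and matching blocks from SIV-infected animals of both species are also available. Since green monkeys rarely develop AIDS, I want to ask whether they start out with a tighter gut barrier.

The usual approach ranks species by colonic staining, but that also reflects local retention and resident cells. Healthy green monkeys carry more LPS and MPO than healthy rhesus, overlapping some chronically infected rhesus, despite intact epithelium.

Compare each infected group with its own species' uninfected baseline. Stain claudin-3 and calculate 100 × damaged length / total epithelial length, then stain the axillary nodes for LPS. High, stable colonic signal with continuous epithelium and clean nodes indicates containment. Evidence for the species difference is limited, so check it by staining both species together.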